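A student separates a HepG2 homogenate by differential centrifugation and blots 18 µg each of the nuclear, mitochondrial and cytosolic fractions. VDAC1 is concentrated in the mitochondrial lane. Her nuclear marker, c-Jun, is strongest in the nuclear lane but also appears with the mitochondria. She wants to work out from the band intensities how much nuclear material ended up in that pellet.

A marker's mitochondrial signal is approximately S = fN + (1 − f)M, where f is the proportion of protein from nuclei, and N and M are the signals from equal loads of pure nuclei and pure mitochondria. The obvious estimate, f = S/N, requires M = 0. HepG2 mitochondria contain c-Jun and Jun-D, so their M is positive and unknown, leaving f unsolvable. For histone H3, M is effectively zero. She should therefore probe for H3. Strong nuclear H3 with little or none in the mitochondrial lane after long exposure indicates negligible carryover, whatever c-Jun shows.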